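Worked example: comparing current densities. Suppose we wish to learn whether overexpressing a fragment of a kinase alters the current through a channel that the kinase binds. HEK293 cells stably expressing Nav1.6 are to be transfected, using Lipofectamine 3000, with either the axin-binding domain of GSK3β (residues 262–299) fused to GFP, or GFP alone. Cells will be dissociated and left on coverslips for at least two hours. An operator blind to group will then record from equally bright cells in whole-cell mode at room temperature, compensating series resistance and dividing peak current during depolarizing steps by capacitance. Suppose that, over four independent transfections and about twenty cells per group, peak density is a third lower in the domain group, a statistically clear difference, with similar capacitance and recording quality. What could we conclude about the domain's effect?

Peak current density reflects the number of functional surface channels per unit membrane area, their probability of being open at the peak, and the current through each. With the same solutions and similar capacitance and recording quality, cell size and driving force are poor explanations for the difference. Endogenous HEK293 sodium currents are normally far too small to account for a third of a stable Nav1.6 signal, and residual series resistance error would tend to compress a real difference.

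The GFP deserves consideration because it is roughly six times the mass of the 38-residue fragment and could burden the cell or obstruct binding. However, both groups receive GFP and the same transfection reagent, and equal brightness approximately matches the amount expressed. If the domain were inert, the two groups should have similar densities. To produce the result, the fusion would need a substantial new property, such as aggregation with toxicity, which is possible but has no support in these comparable recordings. Steric obstruction by GFP would more likely weaken the domain's effect than create it.

A remaining question is what the smaller peak represents. Fewer surface channels would produce it, but so could altered activation or greater inactivation at the holding potential. The latter would require a sizeable shift if cells are held at a strongly negative voltage. Activation and availability curves would help distinguish these routes, but each would still be a real effect on the current.

The supported conclusion is that overexpressing the GFP-tagged axin-binding domain lowers Nav1.6 peak current density by about a third relative to GFP alone, in these cells under this voltage protocol. That is consistent with the fragment disrupting regulation by endogenous GSK3β, although direct binding, competition with the kinase and reduced surface expression would each need separate evidence.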